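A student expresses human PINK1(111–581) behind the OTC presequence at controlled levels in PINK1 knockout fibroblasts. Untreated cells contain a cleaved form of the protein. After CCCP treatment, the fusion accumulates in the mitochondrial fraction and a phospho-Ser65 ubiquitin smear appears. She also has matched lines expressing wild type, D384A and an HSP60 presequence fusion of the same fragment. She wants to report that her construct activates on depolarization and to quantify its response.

Question 1. Does the construct's design give her a reason to doubt the straightforward interpretation?

No. Doubt arises when PINK1 is fixed directly in the outer membrane. It can then be abundant without detectable phosphorylation of ubiquitin or Parkin, even after depolarization and despite reports of Parkin recruitment, probably because it bypasses TOM. Support for that finding is limited and other labs' results are mixed, so anyone using an anchor should check it by blotting for phosphorylation.

Her OTC presequence sends the protein through TOM and supports activation. Her fragment also begins at Ile111 and runs to the end, preserving both the predicted N-terminal helix and the C-terminal extension against which it packs. Activation on depolarization is just what she should expect.

Question 2. How should she quantify the response?

She should use the ordinary comparison, treating all four lines with vehicle or 10 µM CCCP for three hours. OPA1 cleavage will verify that the treatment worked, and the cleaved PINK1 in resting cells already provides evidence of import. Wild type and the HSP60 fusion serve as positive controls, while D384A shows the background without kinase activity.

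She then measures mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin on unsaturated blots. For each readout, she calculates:

Relative signal = (sample signal / sample mitochondrial loading control) / (depolarized wild-type signal / its mitochondrial loading control).

A value of one means that the readout matches depolarized wild type.

Question 3. What may she conclude?

If the controls behave and both phosphorylation signals rise reproducibly with CCCP, she can report that the OTC fusion activates upon depolarization. She should give its normalized phospho-ubiquitin as the measure of output, with protein abundance alongside. Nothing here points to a targeting, substrate recognition or helix defect, so she can proceed without redesigning the construct or running native gels.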